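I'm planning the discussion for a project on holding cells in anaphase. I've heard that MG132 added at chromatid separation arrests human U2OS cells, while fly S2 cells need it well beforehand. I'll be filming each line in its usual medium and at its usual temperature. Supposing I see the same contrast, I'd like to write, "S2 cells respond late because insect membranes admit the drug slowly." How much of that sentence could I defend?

I could defend the lag, provided my movies show it. At 25°C, S2 cells given 20 µM MG132 at onset exit mitosis, whereas those entering anaphase 30–60 minutes after dosing arrest for hours. To document that, I'll dose marked metaphase cells beside a vehicle dish and plot outcome against time from dosing to onset, counting the metaphase arrests too. Normal exits followed by later anaphase arrests would confirm the delay.

My "because" goes too far. Inhibition probably builds slowly, but slow uptake is only one candidate. The dose might instead be weak under these conditions and suffice only after long exposure. Both would give the same plot.

"Insect" overreaches as well. My U2OS cells will be at 37°C, with different medium and dish coating. To blame cell type, I'd have to run the lines side by side under matched conditions.

If the pattern holds, I'll write: "Under our conditions, S2 cells required earlier dosing, probably reflecting a slow buildup of inhibition. Slow uptake and a marginally effective dose are both possible explanations."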